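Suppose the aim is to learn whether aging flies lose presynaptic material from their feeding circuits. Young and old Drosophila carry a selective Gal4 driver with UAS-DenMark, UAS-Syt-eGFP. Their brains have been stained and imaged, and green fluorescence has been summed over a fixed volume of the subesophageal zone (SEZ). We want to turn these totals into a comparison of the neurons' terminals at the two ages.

Measure flies carrying the reporter without Gal4 at each age before attributing any SEZ fluorescence to terminals. Use the same stock, staining session and microscope settings.

The reason follows from the sources of the light. The measured signal is M = T + R + B, where T is driver-dependent labeling, R is aberrant reporter expression, and B is ordinary staining background. This reporter can label the SEZ with unrelated drivers, so R cannot be assumed to be zero.

Averaging more brains reduces noise but preserves R. A sparser driver changes only T. Omitting the primary antibody does not measure R. Driverless flies, however, give C = R + B, so mean M minus mean C estimates T if the contributions add.

Accept that difference only where it clearly exceeds the variation among controls and the puncta follow separately mapped branches in single optical sections. Otherwise, SEZ output remains unproven, although real terminals may be present.

Support for R is only qualitative, and its size is unknown. Blank controls would show that you can neglect it in your stock.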